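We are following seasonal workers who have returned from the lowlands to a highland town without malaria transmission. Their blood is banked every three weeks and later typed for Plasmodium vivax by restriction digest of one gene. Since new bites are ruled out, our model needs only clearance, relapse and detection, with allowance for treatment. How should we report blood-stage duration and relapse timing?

Plan to report both as probable lower bounds. Excluding new bites still leaves relapses with the same band pattern, so the fit can break one persistent infection into brief episodes with quick relapses between them. The real mean could lie well above your upper credible limit.

This tendency isn't guaranteed for every model, so generate artificial records on your schedule, including infections several times longer than you estimate. Analyze them with your original priors. Drop the lower-bound wording only if the long durations and their relapse times come back correctly.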